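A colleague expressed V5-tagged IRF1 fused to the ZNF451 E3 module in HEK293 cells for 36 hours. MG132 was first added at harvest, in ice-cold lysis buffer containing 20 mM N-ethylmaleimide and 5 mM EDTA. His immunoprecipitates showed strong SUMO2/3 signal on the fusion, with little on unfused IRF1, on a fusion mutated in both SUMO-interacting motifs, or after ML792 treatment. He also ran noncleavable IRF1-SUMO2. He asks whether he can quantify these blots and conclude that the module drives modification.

Quantify the blots he already has, because nothing in this harvest calls for a repeat. MG132 can lower modification by a fused ZNF451 module when living cells spend hours in it, probably because continued conjugation ties up free SUMO2/3 on proteins that are no longer cleared. His cells met the drug only as they were lysed. By then, N-ethylmaleimide was inactivating the conjugating enzymes and SUMO proteases, and EDTA was binding the magnesium needed for SUMO activation. There was no ongoing reaction to starve.

He can proceed in the ordinary way.

1. Choose unsaturated exposures and subtract local background, using matching regions in every lane and including the slower bands.
2. Divide each immunoprecipitate's SUMO2/3 signal by its V5 signal to obtain R. This corrects for differences in expression and recovery.
3. Divide each R by that of IRF1-SUMO2 on the same blot. Report the result as an approximate modified fraction, since a molecule bearing several SUMOs counts more than once.
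4. Compare the intact fusion with unfused IRF1 and the mutant. His double mutant is the proper inactive control, whereas a single mutant might have retained activity in cells.
5. Quantify the ML792 lane too. Loss of signal when the SUMO E1 is inhibited supports reading the bands as genuine conjugates.
6. Use the same protocol for independent replicates, and report the spread along with the average.

His reading that the module drives modification is sound, and the buffer can stay as it is. Should he later want to treat live cultures with MG132, he should first compare it with vehicle, because the evidence for a decrease is narrow and other labs' results are mixed. That question has no bearing on the present samples.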